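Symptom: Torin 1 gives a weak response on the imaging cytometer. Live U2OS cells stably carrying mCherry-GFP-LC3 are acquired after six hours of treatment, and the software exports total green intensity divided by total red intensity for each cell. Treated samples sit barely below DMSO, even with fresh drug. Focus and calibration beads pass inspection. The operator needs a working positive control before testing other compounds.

Export the two whole-cell intensities and compare each with DMSO on its own. Lysosomal acid quenches GFP, but lysosomes also go on to digest mCherry. If both signals drop by roughly a fifth, the software's quotient stays almost flat despite a real response.

Next, repeat the treatment alongside cells expressing mCherry-GFP without LC3, keeping acquisition settings constant. Drugs can shift fluorescence by several percent for unrelated reasons, which is enough to distort an effect this small.

Within each line, divide the treated median by the same-plate DMSO median to obtain F for each colour. Then calculate R = F(LC3 cells)/F(cells without LC3). Record 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. When both exceed DMSO variation across three or more independent runs, they support complete flux. Green loss alone suggests that digestion is lagging.

Early red loss is not seen in every laboratory, so check it on your instrument by adding bafilomycin A1, which should largely prevent both declines. Keep the samples alive, since fixation abolishes the lysosomal pH gradient.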